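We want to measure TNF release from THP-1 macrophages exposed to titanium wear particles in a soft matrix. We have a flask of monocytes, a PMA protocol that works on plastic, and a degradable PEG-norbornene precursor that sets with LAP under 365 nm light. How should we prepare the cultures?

A TNF reading arises as living cells multiplied by average secretion per cell. Living cells reflect the number cast multiplied by the fraction surviving, and that fraction depends on cell state. Macrophages differentiated on plastic can survive poorly under curing conditions that monocytes tolerate, possibly because of radicals. Casting macrophages can therefore shrink the signal before any particles arrive.

It follows that you should encapsulate untreated suspension monocytes, then differentiate them inside the gel with 200 nM PMA for 72 hours. Findings vary between laboratories, so confirm survival by live/dead staining and differentiation by CD11b and CD68.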